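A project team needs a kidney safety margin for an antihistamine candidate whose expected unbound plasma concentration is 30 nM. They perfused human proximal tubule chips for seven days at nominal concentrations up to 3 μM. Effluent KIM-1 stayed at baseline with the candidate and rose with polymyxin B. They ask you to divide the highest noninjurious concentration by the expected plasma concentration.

Question 1. Most people would first divide 3 μM by 30 nM and report a hundredfold margin. Why is that premature?

Answer. Nothing yet shows that 3 μM is noninjurious. KIM-1 release depends on expression and shedding, and it can be unchanged at ten times a concentration that kills cells. Polymyxin B demonstrates sensitivity only to its own kind of damage. Evidence on such misses is sparse, so this candidate needs its own check.

Question 2. Which measurements would supply a defensible numerator?

Answer. Stain chips from every dose, vehicle and positive control with calcein AM, ethidium homodimer-1 and Hoechst 33342. From three or more random regions, calculate each chip's percent viability as 100 × (nuclei − dead cells) / nuclei. Because plastic can take up drug, also quantify parent and metabolites in inlet medium, effluent and lysates by LC–MS/MS.

Question 3. What should the team receive?

Answer. For now, tell them that the margin is undetermined. Later, use the highest confirmed exposure without detectable injury, preferably across several donors. That margin will describe chips and will not establish safety in patients.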